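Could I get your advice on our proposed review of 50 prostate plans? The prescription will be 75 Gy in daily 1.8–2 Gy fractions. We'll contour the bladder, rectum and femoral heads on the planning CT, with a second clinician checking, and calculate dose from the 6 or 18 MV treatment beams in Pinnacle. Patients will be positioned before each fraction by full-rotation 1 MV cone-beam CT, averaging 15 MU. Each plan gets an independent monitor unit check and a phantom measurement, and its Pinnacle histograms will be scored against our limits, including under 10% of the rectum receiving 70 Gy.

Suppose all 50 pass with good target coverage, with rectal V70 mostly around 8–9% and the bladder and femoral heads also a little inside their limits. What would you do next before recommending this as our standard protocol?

I first ask whether the histograms and the limits describe the same dose. The limits concern everything the organ receives, but the histograms contain only the treatment beams. Each patient also gets a megavoltage cone-beam scan before every fraction. The monitor unit check and phantom measurement verify the treatment plan, so both can agree perfectly while omitting that imaging dose.

How much is missing? There are about 38–42 fractions, so 15 MU each comes to roughly 600 MU. At a rough 0.6–0.9 cGy per MU within the pelvis, depending on patient size and beam calibration, that adds about 3.5–5.5 Gy, or 5–7% of the prescription. A full rotation spreads it through the rectum, bladder and femoral heads as well as the target.

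Might it cancel because the limits came from patients who were also imaged? I wouldn't assume so. Conventional limits largely reflect treatment with occasional portal imaging, and daily kilovoltage imaging would also contribute considerably less. Nor does better positioning offset it automatically, since any benefit from smaller margins is already in the plans.

With roughly 4–5 Gy added, the true rectal V70 is about the planned V65 or V66. The plans have only one or two percentage points to spare, and I'd roughly expect that shift to add two to four. Many would probably exceed 10%, and the narrow bladder and femoral head passes could disappear too.

I would hold off recommending the protocol. Next I'd model the cone-beam arc in Pinnacle, verify its dose with a chamber in a pelvic phantom, add it for every fraction and rescore all 50 plans. I'd then reoptimise with the imaging dose counted towards the 75 Gy, reducing imaging MU or field length, or switching to kilovoltage imaging, where needed. The recommendation should rest on the summed dose passing.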